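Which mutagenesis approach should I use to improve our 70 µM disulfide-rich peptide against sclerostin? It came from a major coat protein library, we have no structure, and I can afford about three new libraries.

Use soft randomization of the selected loops and full randomization of an untouched one, keeping the cysteines fixed. This needs no structure and maps important residues while finding improvements. Start on p8, since monovalent p3 can lose a 70 µM binder, but finish on p3 because avidity hides affinity differences.

I'd spend the libraries sequentially:

- First, dope the selected loops with 70% parental base and 10% of each other base, aiming for 10^9 transformants. Kunkel mutagenesis on a stop-codon template keeps the parent from dominating. Sequence before and after selection.
- Second, look for new contacts by randomizing an untouched loop or extending a terminus on your best clone. Move about ten winners to p3 and keep those above twice ELISA background. If none passes, stay on p8 or switch parents.
- Third, fix the conserved residues, allow the enriched substitutions, and fully randomize up to six or so tolerant positions with NNK.

The first monovalent round may recover very little, so begin with densely coated beads and short washes. Then lower soluble sclerostin from about 1 µM toward 10 nM as enrichment permits. Sclerostin is basic and binds heparin, so check increasingly acidic winners against an unrelated basic protein.

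If another clone rose early and dominated your original panning, consider it as a second parent even if it failed ELISA or SPR, since starting affinity need not predict room for improvement. It could be a fast grower, so check that its recovery depends on sclerostin.

Error-prone PCR is useful if you suspect scaffold positions matter, but samples short loops poorly. A single-substitution scan gives a cleaner map, though it misses cooperative changes. Between libraries, confirm gains with a folded, soluble peptide, since better display can pass for better binding.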